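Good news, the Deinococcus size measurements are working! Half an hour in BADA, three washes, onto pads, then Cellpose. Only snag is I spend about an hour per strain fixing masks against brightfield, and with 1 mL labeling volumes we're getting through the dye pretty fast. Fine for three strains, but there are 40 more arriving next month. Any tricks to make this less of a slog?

Try segmenting on Nile Red instead. BADA leaves D. radiodurans septa essentially dark, so sisters can look like one cell. If your fixes are mostly splitting masks, that's probably why. Nile Red (15 µM for 15 minutes) shows the septa, is cheap and needs no washes. Compare both on one strain first. They give slightly different sizes, so use one stain throughout, including your first three strains.

If masks still need fixing, train a custom Cellpose model on corrected Nile Red masks. Train on two strains and test on the third, keeping a consistent rule for when a dividing cell counts as two. Then batch process, discard bad masks rather than redrawing them, and spot-check each strain so you aren't filtering out unusual shapes.

If you also need BADA, resuspend cells in 100 µL of medium at the same concentration. A pad only needs about 1 µL, and all 40 strains will use what four do now. A V-bottom 96-well plate speeds up the washes.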